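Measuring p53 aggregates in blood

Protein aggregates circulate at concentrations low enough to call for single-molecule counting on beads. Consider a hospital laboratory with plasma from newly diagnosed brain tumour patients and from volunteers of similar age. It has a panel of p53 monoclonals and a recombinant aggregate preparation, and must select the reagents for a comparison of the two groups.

An antibody pair should be selected in the specimens it must distinguish. Assay at least ten cases and ten controls, collected identically, with each candidate. Rank the pairs by group separation and by how closely the controls approach the blank.

Two customary shortcuts fail for p53. The first is to use one monoclonal, such as DO-1, on both sides of the sandwich. This excludes monomers, yet control plasma still reads high, probably because native p53 is dimeric or tetrameric. The second is to select the strongest response to recombinant aggregates, which favours that same poorly discriminating pair.

Better separation comes from capturing all conformations with DO-1 and detecting with PAb240, whose epitope is hidden in the folded protein. Patient signals fall severalfold, but control signals fall much further.

Unfolded monomer can also produce signal, so aggregates require confirmation by pull-down and super-resolution imaging. A raised value establishes neither tumour type nor TP53 mutation status. Clinical evidence remains limited, and a diagnostic threshold must be tested on independent samples.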